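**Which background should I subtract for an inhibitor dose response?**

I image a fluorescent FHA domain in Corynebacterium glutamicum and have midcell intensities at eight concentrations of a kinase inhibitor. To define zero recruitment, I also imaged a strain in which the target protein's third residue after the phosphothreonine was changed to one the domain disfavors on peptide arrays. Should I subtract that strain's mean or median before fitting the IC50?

**Best answer**

Your blank still has its phosphorylatable threonine, so subtracting either could remove real signal. In cells, a target with a disfavored +3 residue can keep recruiting, possibly through contacts outside the phosphopeptide or because its phosphosite is especially plentiful or accessible. Use the threonine-to-alanine mutant instead, after confirming lost localization and comparable morphology, and summarize all strains alike. If your +3 strain exceeds that baseline, model the whole complex and mutate predicted outside contacts on each partner and both. Suspect availability if FHA domains with different preferences all follow this target.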